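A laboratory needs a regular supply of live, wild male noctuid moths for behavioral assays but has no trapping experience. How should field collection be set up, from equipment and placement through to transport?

Use pheromone traps run without killing agents, and empty them every dawn. Choose a locally common species with a commercial lure, and ask an extension entomologist when it flies. Mesh cone traps are best for Helicoverpa and Chloridea, while universal bucket traps work well for many armyworms and cutworms. Put crumpled paper in buckets for perches, and never use one that has held insecticide.

Start with four to six traps along host crop edges, 1 to 1.5 m high, at least 50 m apart and away from lights. Handle lures with gloves, replace them every two to four weeks and freeze spares. A week's trial will show how many traps are needed. Aim for twice the moths the assays require, since catches swing with weather. If you use wire cones for corn earworm, try wrapping the cone and top in white cheesecloth with the openings clear, as males seem to find brighter traps more easily. The gain varies, so compare catch and survival against bare traps, rotating positions nightly.

Move undamaged males into individual ventilated cups, confirm the species, and transport them in a dark cooler at about 10 to 15°C, with ice packs wrapped in towels. Hold them at 22 to 25°C and 60 to 70% humidity with 10% sugar water, on a natural light cycle. Allow 24 to 48 hours of rest, then test during the dark phase. Keep lures and trapping gear out of the moth rooms, as stray pheromone can dull responses.

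A blacklight and sheet is better if no lure exists or selecting pheromone responders would bias the assay. For known age, unmated males or winter supply, rear field-collected larvae instead.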